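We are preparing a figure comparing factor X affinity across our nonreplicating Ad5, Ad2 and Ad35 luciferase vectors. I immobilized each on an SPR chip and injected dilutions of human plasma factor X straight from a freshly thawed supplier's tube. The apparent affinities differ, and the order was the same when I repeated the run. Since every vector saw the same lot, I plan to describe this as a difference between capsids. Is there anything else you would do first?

Your curves record the effects of everything in that tube, and plasma factor X often comes with a little active factor Xa. Because Xa interferes on some adenovirus types and not others, a single lot can produce a repeatable but false difference. I would remeasure before making the figure.

Most importantly, incubate the factor X for all three vectors with GGACK, a covalent Xa inhibitor, at 125 µM final concentration for 30 minutes on ice. Then dialyze away unreacted inhibitor at 4°C, using 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ at pH 7.4. Exchange the vectors into that buffer separately. Check that the treated protein no longer cleaves a chromogenic Xa substrate, determine its concentration again, and repeat your series on new chips, as the old particles may be damaged.

This advice rests on bench experience without comparative data, so I cannot say which affinities might shift, or how far. A mock-treated aliquot run on its own fresh surfaces will tell you.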